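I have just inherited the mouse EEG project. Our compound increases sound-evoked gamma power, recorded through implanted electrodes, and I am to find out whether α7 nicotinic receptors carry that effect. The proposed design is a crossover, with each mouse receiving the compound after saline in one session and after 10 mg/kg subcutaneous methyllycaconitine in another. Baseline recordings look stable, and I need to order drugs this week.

What would unchanged gamma tell me? Very little, since that methyllycaconitine dose might leave roughly five of every six brain α7 receptors available. A crossover improves precision but cannot strengthen blockade. I need to pick the blocker by brain occupancy, so I will order NS-6740, expecting near saturation at 10 mg/kg subcutaneously. Occupancy data are scant and other groups' results conflict, so I will first measure forebrain radioligand binding in separate mice on our schedule, calculating fractional occupancy as 1 − treated/vehicle specific binding. I will also record sessions with the blocker alone.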